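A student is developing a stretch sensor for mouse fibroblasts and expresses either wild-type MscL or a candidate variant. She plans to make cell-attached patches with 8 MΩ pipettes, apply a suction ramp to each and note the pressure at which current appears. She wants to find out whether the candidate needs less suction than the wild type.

**1. Why should she repeat the ramp until each patch gives several full responses?**

Early cycles often evoke partial responses, which begin at similarly high pressures in both constructs. The cytoskeleton probably resists stretch at first. A mutation's effect may appear only in the later, full responses, so one ramp could nearly double a sensitive variant's apparent threshold. She should start with about ten cycles to roughly 150 mmHg, allowing recovery between them.

**2. Which numbers enter the comparison?**

Blind to construct and pressure, she labels bursts of small events as partial, and larger, cleaner currents that close sharply on release as full. She rejects sweeps that fail to recover, reads the pressure at current onset and averages each class separately per patch. She compares full thresholds with cells as replicates. Partial thresholds, cycles to conversion and the fraction never converting are reported separately, since pooling would dilute the difference.

**3. How can she tell whether this holds in fibroblasts?**

Support so far is limited, so she should check that full thresholds stabilize over cycles and resemble those of excised patches. Identically stimulated reporter-only cells should show no comparable current.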